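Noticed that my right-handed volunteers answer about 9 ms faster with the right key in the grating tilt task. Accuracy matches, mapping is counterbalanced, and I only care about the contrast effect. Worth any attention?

No, a 9 ms advantage for the dominant hand is ordinary. As long as left and right responses are about equally frequent at each contrast, it averages out of your contrast effect. Counterbalancing also keeps it from being tied to one tilt across the group.

I'd collapse across keys and carry on. If you already use a mixed model, you can add response key, coded as -0.5 and +0.5, to absorb the offset, but expect the contrast estimate to barely move.

One sentence in the write-up covers it: "Right-key responses were about 9 ms faster, with comparable accuracy, and data were collapsed across keys."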